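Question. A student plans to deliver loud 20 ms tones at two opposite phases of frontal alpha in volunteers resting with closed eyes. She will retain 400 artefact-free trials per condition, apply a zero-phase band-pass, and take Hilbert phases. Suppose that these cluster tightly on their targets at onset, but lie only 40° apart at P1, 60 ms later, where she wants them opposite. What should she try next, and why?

Model answer. Sampling noise is the obvious suspect, but 400 clean trials that cluster tightly at onset make it a poor explanation.

The important feature is that a state is being estimated shortly before a strong disturbance, by a method that uses later data. Such methods can assign part of the disturbance to times before it occurred.

Here the filtered signal is the vector sum of ongoing alpha and a smeared auditory response. Where they align, phase changes little. Where they oppose, the sum probably shrinks until the response dominates, then turns abruptly. The conditions would appear to merge, inviting her to conclude that targeting failed or that the tone reset alpha.

Neither conclusion follows. Zero-phase filtering can give about 40° at P1 from data that give about 170° causally, probably through backward leakage, even when onset phases are correct.

She should reanalyse with the endpoint-corrected Hilbert transform, using raw windows ending at onset and at P1, and a causal band-pass of 0.75 to 1.25 times individual alpha frequency. Onset values test the targeting. P1 values should be nearly opposite, although filter lag means that they cannot prove the rhythm continued undisturbed. Finally, she should add the mean random-phase evoked response to muted sham trials and apply both pipelines. If the zero-phase estimates merge there too, no reset is needed to explain the convergence.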